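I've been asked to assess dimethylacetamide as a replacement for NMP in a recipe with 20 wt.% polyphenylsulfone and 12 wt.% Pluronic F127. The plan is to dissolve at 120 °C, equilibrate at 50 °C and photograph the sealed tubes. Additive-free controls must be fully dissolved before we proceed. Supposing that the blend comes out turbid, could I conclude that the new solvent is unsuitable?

The obvious objection, that the solvent might not dissolve this much polyphenylsulfone, is covered by the controls.

What bothers me is that a single warm condition is being treated as the mixture's best chance. That only holds if miscibility improves with temperature. Where it worsens, a warm test fails good and bad candidates alike, and so cannot distinguish them.

I have the same two polymers that separate on heating in NMP, at similar loadings. I can't assume that they do so in dimethylacetamide, but if they do, my 50 °C tubes would lead me to reject a solvent that might serve well.

In fact the original solvent would fail this test. In NMP, 20 wt.% polyphenylsulfone with 10–15 wt.% F127 remains two-phase all the way from 20 °C to about 200 °C. It becomes castable by being cooled to about −16 °C and brought back only to room temperature, after which it takes a while to demix.

So turbidity alone would tell me little. I'll make the blend in both solvents, finish heating, and divide each among sealed tubes for 50 °C, room temperature and an overnight stay at −16 °C. The cold tubes will return to 20–25 °C without help. The NMP one should clear, with longer chilling if necessary. If its counterpart clears too, I'll follow its turbidity to see whether there is time to cast before I judge the solvent.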